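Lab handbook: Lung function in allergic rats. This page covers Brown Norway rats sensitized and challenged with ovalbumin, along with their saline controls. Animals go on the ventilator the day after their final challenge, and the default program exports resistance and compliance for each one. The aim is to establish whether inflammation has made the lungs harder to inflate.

Default compliance values come from small oscillations of air-filled lungs. In mite-exposed mice, these barely change even when full-range compliance drops by a third.

1. Run the default program first, because the next step is terminal.
2. Under deep anesthesia, ventilate with oxygen and occlude the airway, so every lung starts gas-free.
3. Inflate slowly to 40 cmH₂O, then calculate ΔV/ΔP on the linear deflation segment. Compare groups on this, because unchanged oscillometry cannot establish normal compliance.
4. Pilot the timings, pressures, and effect size, because the evidence comes from mice.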